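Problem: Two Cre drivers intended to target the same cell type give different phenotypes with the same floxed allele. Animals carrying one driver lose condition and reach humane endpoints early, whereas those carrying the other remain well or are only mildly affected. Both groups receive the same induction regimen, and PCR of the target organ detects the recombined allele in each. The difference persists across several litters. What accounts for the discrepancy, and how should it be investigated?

Most likely the harsher driver also deletes in another vital tissue, such as gut, marrow or heart. Alternatively, it deletes more completely in the target (a positive PCR isn't quantitative), leaks before induction, or causes harm through Cre toxicity or its insertion site.

Start with necropsies, blood counts and chemistry on affected animals. Compare deletion by quantitative PCR across organs and in sorted target cells from both lines, sampling before illness, since deleted cells may disappear. Include uninduced animals to detect leakiness and induced Cre-only animals to test the driver itself. A reporter cross can locate small off-target populations.

For off-target deletion, use the cleaner driver or local induction. If efficiency differs, titrate induction to matched deletion and see whether the phenotypes converge. For leakiness or toxicity, change drivers or deliver Cre virally.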